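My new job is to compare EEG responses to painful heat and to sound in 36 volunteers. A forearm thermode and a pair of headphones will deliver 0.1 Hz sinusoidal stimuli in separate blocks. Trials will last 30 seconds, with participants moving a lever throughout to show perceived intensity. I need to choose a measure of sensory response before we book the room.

I notice that the thing I want will share its signature with something I don't. An inclusive measurement can't tell such contributors apart, and errs most where the wanted one is scarce. It's like estimating magnetic nanoparticles from total iron after acid has etched them: the dissolved iron still counts, so the particle mass comes out high.

A harmonic sum would be my total iron, with rating activity as the dissolved fraction. I could end up claiming that the brain follows both stimuli when the sound score is largely task. The analogy can't tell me where the extra lies, but the limited EEG evidence puts it at 0.2 and 0.3 Hz, with 0.1 Hz hardly affected.

I'll therefore use the fundamental, record both stimuli with and without the lever, and keep the high-pass cutoff at 0.02 Hz or below. Repeating transients come out first, identically everywhere. Then I'll take log power at 0.1 Hz around Cz, subtract the mean of the bins 0.033 Hz to either side, and check phase coherence. Any harmonic must persist in the lever-free runs and be estimated there. Heat should give a strong fundamental. If sound gives nothing reliable, that is what I'll report.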